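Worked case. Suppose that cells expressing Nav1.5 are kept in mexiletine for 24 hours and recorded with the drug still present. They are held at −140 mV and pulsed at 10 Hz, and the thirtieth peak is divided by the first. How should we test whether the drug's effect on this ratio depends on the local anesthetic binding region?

Long exposure gives a drug time to do two things, and a mutation that removes one may spare the other. Here, mexiletine can increase peak current as well as block it. That increase survives F1760A but disappears with Y1767A, so F1760A would mislead us about current density.

Extra channels may well appear in these cells. However, they multiply the first and thirtieth peaks alike, and so cancel from the ratio. What the drug changes in this measurement is use-dependent block, which depends chiefly on F1760.

Make F1760A as usual. Record it alongside wild type, each with drug and vehicle, and expect much less drug-induced decline during the train in the mutant.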